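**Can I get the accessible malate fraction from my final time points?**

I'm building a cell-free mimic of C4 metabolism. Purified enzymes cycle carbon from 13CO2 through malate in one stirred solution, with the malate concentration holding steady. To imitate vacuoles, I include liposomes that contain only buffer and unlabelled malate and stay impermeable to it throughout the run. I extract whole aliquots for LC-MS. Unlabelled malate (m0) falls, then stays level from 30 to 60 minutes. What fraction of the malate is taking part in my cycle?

**Best answer**

Average your plateau m0 percentages and subtract the result from 100, after the usual corrections for natural abundance and tracer enrichment. That is your cycling percentage. Divide by 100 and multiply by total malate if you want an amount, and use independent runs for the uncertainty.

You may have seen this calculation described as an upper bound. That warning concerns leaves, where malate outside the C4 cycle can pick up label over minutes and get counted along with the photosynthetic pool. For leaves, people plot malate m0 against aspartate m0 for individual samples from the first 20 s, fit a line, and take 100 minus its intercept. Labs don't all find the same gap, so try both calculations if you ever move to real tissue.

What settles your case is that the liposomes are sealed and hold no enzymes. Their malate cannot label at all, and everything outside is one mixed pool available to your cycle. You have no third, slowly labelling pool, so the plateau measures just what you want.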